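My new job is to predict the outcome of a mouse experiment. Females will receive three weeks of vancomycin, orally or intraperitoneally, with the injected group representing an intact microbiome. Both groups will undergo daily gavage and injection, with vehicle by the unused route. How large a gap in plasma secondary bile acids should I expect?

Unequal handling stress is the obvious worry, but every mouse gets both procedures.

What bothers me is that the reference animals are also being treated. If a blank generates the signal too, the gap understates the effect. Virus-like particles stripped of their envelope protein make a poor blank in bacterial capture assays because they stick anyway, probably through sugars.

My blank may be similarly active. In rats, repeated intraperitoneal vancomycin lowers secondary bile acids and hippuric acid despite mainly renal clearance, perhaps arriving through bile. I suspect that mice will show a misleadingly narrow gap, though I can't give a size.

I'll request vehicle-only controls and faecal drug and community measurements for both routes. Falling hippuric acid alone won't prove gut exposure; in rats, rising taurine-conjugated primary bile acids are more selective. If secondary bile acids fall repeatedly after injection, I won't call those microbiomes intact.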